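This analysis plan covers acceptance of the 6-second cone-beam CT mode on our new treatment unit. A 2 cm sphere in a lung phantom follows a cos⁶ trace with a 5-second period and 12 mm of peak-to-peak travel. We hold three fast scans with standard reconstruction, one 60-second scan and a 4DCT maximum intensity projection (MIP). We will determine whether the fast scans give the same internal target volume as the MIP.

Fast scans can lose most of the motion envelope when a target dwells at exhale and travels farther than its own diameter. For a 2 cm sphere, the contour falls abruptly to about 1.2 times the static volume by 15 mm amplitude, meaning 30 mm of travel. Our 12 mm of travel is an amplitude of only 6 mm, well within the range up to 10 mm where the whole envelope should be visible. We will therefore make the ordinary direct comparison with the MIP.

1. We will calculate the reference volumes. With d = 2 cm and A = 0.6 cm, the static volume V = πd³/6 is 4.2 cc, and the swept volume V + πd²A/2 is 8.0 cc. The MIP should approach the latter.
2. We will contour every image set at −600 HU and remove artifacts manually in one fixed lung window, so that contouring choices do not create differences.
3. We will register each scan to the 4DCT on the stationary phantom body, since aligning on the sphere could hide a positional error.
4. We will divide each fast-scan volume by the MIP volume, expecting a ratio near one, and will apply no correction.
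5. We will calculate Dice overlap as twice the shared volume divided by the sum of both volumes. A value around 0.8 is consistent with a complete envelope.
6. We will report the range across the three fast scans. Each spans a full cycle, so they should agree closely and no extra repeats are planned.
7. We will confirm that the 60-second volume lies within about 1 cc of the MIP.

If these checks agree, we will accept the fast-scan contour as the internal target volume for this phantom and motion setting.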